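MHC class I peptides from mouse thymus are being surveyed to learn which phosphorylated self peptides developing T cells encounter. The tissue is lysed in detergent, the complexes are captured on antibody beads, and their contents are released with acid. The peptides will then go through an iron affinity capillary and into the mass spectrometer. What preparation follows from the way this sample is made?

Signal is roughly amount present × fraction recovered × ionization efficiency. C18 retains by hydrophobicity, so polar peptides can escape, lowering the second factor, while lysis detergent and polymers follow the sample, lowering the third. Retaining by polarity protects both. That means hydrophilic interaction chromatography (HILIC).

Polar retention requires little water. Therefore, dissolve dried peptides in 10 µL of 200 mM ammonium formate, pH 3, and add 90 µL acetonitrile. Apply to 10 µL of polyhydroxyethyl aspartamide equilibrated in matching solvent, and wash with 100 µL of that solvent. Water reverses binding, so elute with two 100 µL portions of 50% acetonitrile/0.2% acetic acid.

Broken thymocytes also release DNA, which can plug the capillary. Hence the lysate needs 100 U/mL Benzonase and 2 mM MgCl₂.

Finally, iron attracts carboxylates as well as phosphates. Mask them by treating thoroughly dried peptides twice with 80 µL anhydrous 3 M methanolic HCl in a hood, drying after each treatment. Two 15-minute rounds nearly complete the conversion, so extra time mainly adds side products.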